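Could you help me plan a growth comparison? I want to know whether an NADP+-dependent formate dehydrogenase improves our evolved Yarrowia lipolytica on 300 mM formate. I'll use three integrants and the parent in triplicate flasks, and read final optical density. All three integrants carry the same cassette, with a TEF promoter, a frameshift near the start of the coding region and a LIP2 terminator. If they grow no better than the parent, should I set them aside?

Yes, and you can skip those flasks. The early frameshift means the cassette won't make a functional dehydrogenase, so these integrants cannot tell you what the enzyme does for growth.

There is a circumstance in which I would resist discarding a construct after a flat result. An active enzyme of this type can have its benefit obscured by oxidative stress, as happens in one evolved Yarrowia lineage on formate, and an antioxidant then brings it out. That requires a working protein. Protecting your cells will not restore a reading frame.

Go back to the source plasmid and correct the coding region, or have it resynthesized. Verify the whole cassette by sequencing, transform again, and choose at least three independent integrants. Confirm that their extracts make NADPH when given formate and NADP+, using parent extract as the background control.

When you assess those new strains, include a reactive oxygen measurement, as labs get conflicting results on how extra NADPH affects it. For now, shelve the present clones and repair the cassette.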